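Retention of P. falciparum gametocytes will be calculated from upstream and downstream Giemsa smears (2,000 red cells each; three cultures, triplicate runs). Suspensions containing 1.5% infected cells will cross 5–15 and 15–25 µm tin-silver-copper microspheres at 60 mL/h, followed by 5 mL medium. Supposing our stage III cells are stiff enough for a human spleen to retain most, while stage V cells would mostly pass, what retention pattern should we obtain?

I first need to know whether this bed tests the same property as the spleen. Packed spheres of 5–25 µm leave gaps of roughly one to a few micrometres, forcing cells to deform much as they do at interendothelial slits. The bed lacks macrophages, but the supposed difference is mechanical, so it should carry over. The 5 mL wash takes five minutes at this flow and should flush out deformable cells. Such brief contact with the alloy is unlikely to stiffen them through metal toxicity.

Could stage V cells change during handling? Cooling and a rise in pH can trigger mature gametocytes to round up and leave their red cells, which could increase apparent retention. To erase the contrast, though, most would have to activate. That seems unlikely in a short run with medium kept near 37 °C and pH 7.4, and rounded forms would show on the smears.

I also wonder whether the counts can resolve the difference. At 1.5%, 2,000 red cells contain about 30 gametocytes. Retention is one minus the downstream parasitaemia divided by the upstream parasitaemia, so 80% retention leaves about six per downstream count, while 20% leaves about 24. A single stage V result could wander by roughly 20 percentage points, occasionally going negative, but nine runs reduce that counting error to roughly seven points, far below the expected gap.

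I therefore expect high stage III retention and low stage V retention. As rough illustrations, stage III might give 70–90% retention, with downstream parasitaemia falling to 0.15–0.45%, while stage V might give 10–35%, leaving about 1.0–1.35%. The exact percentages need not match those in a spleen, but the ordering should be clear.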